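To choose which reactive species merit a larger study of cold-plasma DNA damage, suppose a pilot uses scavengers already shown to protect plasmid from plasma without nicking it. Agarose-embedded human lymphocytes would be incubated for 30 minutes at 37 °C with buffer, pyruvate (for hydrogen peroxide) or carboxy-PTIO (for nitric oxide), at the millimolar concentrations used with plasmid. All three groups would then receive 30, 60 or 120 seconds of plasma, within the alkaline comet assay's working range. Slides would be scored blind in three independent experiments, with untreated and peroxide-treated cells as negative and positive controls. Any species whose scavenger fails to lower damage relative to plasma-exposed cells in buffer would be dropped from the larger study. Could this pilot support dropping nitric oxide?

The alkaline comet assay registers strand breaks and alkali-labile sites, whatever their origin. Damage in a scavenger group therefore equals the plasma damage, minus whatever the scavenger prevents, plus whatever the scavenger causes. Dropping a species on an unchanged total assumes that the last term is negligible.

Saturation could hide protection, but the exposures lie within the working range. Blind scoring addresses bias, and the untreated and peroxide controls show that the assay responds. None of these reveals what a scavenger alone does to cells.

The plasmid result appears to cover that gap, but it only excludes direct nicking of naked DNA. Lymphocytes also contain reductants, mitochondria and nucleases. Carboxy-PTIO is a redox-active radical, and at millimolar concentration for 30 minutes at 37 °C it could consume cellular antioxidants or cause breaks through toxicity, neither of which a plasmid would reveal. It also converts nitric oxide to nitrogen dioxide, an oxidant whose effects may differ in cells.

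Suppose, for illustration, that plasma produces 30% tail DNA, that removing nitric oxide subtracts 15 points, and that carboxy-PTIO adds 15 of its own. The reading remains 30%, and a species responsible for half the damage is discarded. Three independent experiments would simply reproduce the cancellation. Such toxicity is unmeasured here, and reports of it elsewhere are mixed, but the design cannot distinguish it from nitric oxide being irrelevant.

As designed, the pilot could not support dropping nitric oxide. First test each scavenger on embedded cells without plasma, with matched timing, and use a concentration that leaves comets at baseline. If that requires a lower dose, confirm that it still scavenges under plasma exposure before treating a lack of protection as grounds for exclusion.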